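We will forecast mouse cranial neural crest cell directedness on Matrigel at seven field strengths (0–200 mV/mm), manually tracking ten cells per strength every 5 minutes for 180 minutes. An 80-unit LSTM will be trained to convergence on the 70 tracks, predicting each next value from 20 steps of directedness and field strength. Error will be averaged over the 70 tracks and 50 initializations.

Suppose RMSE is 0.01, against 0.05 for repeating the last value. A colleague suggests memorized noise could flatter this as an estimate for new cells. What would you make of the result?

An LSTM trained to convergence fits whatever reduces its training error, including random cell movements and tracking errors when it has enough capacity. With 80 units and two inputs, this one has roughly 27,000 parameters. Each track supplies only about 16 targets after the first 20 steps, giving roughly 1,100 heavily overlapping examples. That is over twenty parameters per target, and the error is being measured on the very tracks used for fitting.

The colleague is right. Memorization could explain much or all of the fivefold advantage, because repeating the last value involves no fitting and gets no equivalent benefit. Averaging 50 initializations does not help, since each can memorize the same noise. The RMSE of 0.01 describes training fit. Error on new cells will probably be higher, and might even exceed 0.05.

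Cross-validate by whole cell, or preferably by independent experiment, so that overlapping windows never straddle the split. Use separate validation tracks to decide when to stop training, then compare both predictors on the same untouched test tracks.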